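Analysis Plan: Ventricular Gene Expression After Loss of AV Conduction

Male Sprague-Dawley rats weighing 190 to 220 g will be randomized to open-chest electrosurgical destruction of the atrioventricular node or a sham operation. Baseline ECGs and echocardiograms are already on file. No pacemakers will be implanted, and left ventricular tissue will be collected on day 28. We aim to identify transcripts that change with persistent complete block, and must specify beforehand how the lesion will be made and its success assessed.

Electrode choice. All lesions will be made by surface contact with a blunt 0.8 mm tip. Penetration is unnecessary for lasting block, and an activated needle tends to adhere and cause fatal hemorrhage on extraction. Tips of 2 mm are excluded because they usually contact the aorta, also fatally.

Procedure. Under approved anesthesia, ventilation and analgesia, the surgeon will take these steps:

1. Polish the end of a straight 3 cm wire to a smooth dome and attach it to the monopolar pencil with insulating tape.
2. Open the right chest between ribs three and four. Displace the auricle with a pointed cotton swab, since forceps and sutures may slip or draw blood.
3. Seat the tip lightly on the myocardium between the fat pad and aortic root, neither piercing muscle nor touching the vessel.
4. Apply coagulation current at 20 W for 5 seconds. Shams will receive unpowered contact.
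5. Check for P waves independent of a slow, regular escape rhythm, and repeat once if block is absent at one minute.
6. Observe continuously for two hours, when death and renewed conduction are most likely.

Outcomes. Success requires survival with complete block on five-minute ECGs on days 7, 14 and 28. The denominator will be all rats undergoing ablation, because counting survivors or immediate block would flatter the technique. Nodal fibrosis on trichrome staining and ejection fraction, which should fall, will be compared with shams. Expression analysis will compare confirmed cases with shams, and all exclusions will be reported.

Local validation. Evidence across laboratories is inconsistent, and 0.8 mm is not an established optimum. A pilot will therefore test survival and durable block with our surgeon and generator. Any bleeding will prompt inspection of tip width, finish and aortic clearance. Short recordings cannot rule out intermittent conduction, and we will make no claims beyond day 28.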